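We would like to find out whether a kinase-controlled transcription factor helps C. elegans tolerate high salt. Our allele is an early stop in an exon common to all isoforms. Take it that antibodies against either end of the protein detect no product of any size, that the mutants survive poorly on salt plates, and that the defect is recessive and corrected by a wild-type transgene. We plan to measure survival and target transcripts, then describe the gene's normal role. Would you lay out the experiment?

Your plan is sound, and you can read this allele as a loss of function. Recessiveness and rescue can mislead when a mutant still makes an altered protein, as with a missense transcription factor that actively keeps its targets off. That situation calls for knocking the gene down in the mutant to see whether the defect reverses. Your stop eliminates the product of every isoform, leaving no altered protein to remove, so proceed with an ordinary characterization.

1. Outcross the mutant to your wild-type strain and confirm the stop by sequencing. This reduces the chance that unrelated mutations contribute to the measurements.

2. Grow synchronized wild-type, mutant and rescued animals together at one temperature, without letting them starve. Include siblings lacking the transgene if it is carried as an array.

3. Transfer animals of the same stage to standard and high-salt plates. Keep the plates sealed and equally aged, since drying changes the salt concentration.

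4. Score survival at fixed times with the genotypes concealed. Use several plates per group, decide beforehand how to treat missing worms, and repeat on separate days.

5. Collect RNA from parallel plates early in the exposure, before animals begin to die. Measure endogenous targets against reference transcripts that are stable in salt.

6. Compare resting levels between genotypes, and then compare the response to salt within each genotype. A factor can be dispensable at rest and still be required for induction, so both conditions matter. Check that the transgene corrects any expression defect.

Keep the conclusion specific to salt, since a null can be sensitive to one challenge and cope normally with another. Treat survival and transcription as separate findings. With the rescuable defect you describe, conclude that the gene is normally required for salt tolerance, and use this strain as your null.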